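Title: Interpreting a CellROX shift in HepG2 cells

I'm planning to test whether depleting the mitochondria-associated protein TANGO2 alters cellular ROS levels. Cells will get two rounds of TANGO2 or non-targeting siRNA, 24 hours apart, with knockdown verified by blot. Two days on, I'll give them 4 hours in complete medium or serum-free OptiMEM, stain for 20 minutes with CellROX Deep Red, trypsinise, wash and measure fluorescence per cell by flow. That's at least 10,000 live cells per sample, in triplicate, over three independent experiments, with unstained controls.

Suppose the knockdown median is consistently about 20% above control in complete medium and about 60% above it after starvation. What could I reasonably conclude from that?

Let's follow the dye through the tube, asking what else could brighten only the knockdown cells. Serum can bind dye, so changing medium may change loading. OptiMEM also supplies glucose, amino acids and insulin, making this serum withdrawal rather than full starvation. But we compare knockdown with control within each medium, so a shared loading effect largely cancels, as does stress from the transfection reagent.

Next, trypsin and washing can provoke oxidation while dye is still present. With matched timing, both groups get that too. Manufacturing a 60% gap would take a large, knockdown-specific response to brief handling, which seems unlikely.

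Finally, we measure total fluorescence, so bigger cells, or cells retaining more dye in lipid or mitochondria, could look brighter. That might contribute to 20%, but it would have to grow substantially within four hours to explain 60%. Comparing cells at matched scatter gives us a rough check, and our unstained samples cover autofluorescence.

We can reasonably conclude that TANGO2 depletion modestly raises CellROX-detectable oxidant levels, with a larger effect after serum withdrawal. The percentages describe fluorescence rather than ROS concentration, and identify neither the species nor a mitochondrial source. An independent siRNA or rescue would secure the attribution to TANGO2.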